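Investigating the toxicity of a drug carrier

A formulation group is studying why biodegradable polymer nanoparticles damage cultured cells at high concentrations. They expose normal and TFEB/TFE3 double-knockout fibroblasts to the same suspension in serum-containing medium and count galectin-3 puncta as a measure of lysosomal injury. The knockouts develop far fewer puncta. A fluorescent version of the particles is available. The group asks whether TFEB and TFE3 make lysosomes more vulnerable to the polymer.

Most people would first restore TFEB and see whether the injury returns. Yet rescue might merely restore particle entry. Fibroblasts lacking both factors can internalize less even when well nourished: dextran accumulation falls, and cholesterol-loaded liposomes may add no detectable cholesterol. What looks like resistance may be a failure of delivery. The evidence is narrow and differs among laboratories, so test whether it applies to your cells and particles.

The essential task is to measure uptake and then compare cells containing equal amounts of polymer.

1. Expose both lines to a range of concentrations and durations with matched vehicle, going higher in the knockout.
2. Wash thoroughly and quantify the particle tracer per milligram of protein. Subtract the corresponding vehicle value to obtain load. Sample early, before differences in breakdown affect retention, and confirm microscopically that the particles are in lysosomes.
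3. In parallel, pulse briefly with dextran carrying a pH-insensitive label. Image both lines identically, without saturating the normal cells, and ensure that the potentially dimmer knockouts exceed background.
4. Assign each line its own concentrations so that loads agree, preferably at several levels. Hold duration constant if possible, because injury develops over time. Test vehicle toxicity throughout and retain an equal-dose arm.
5. Count puncta and measure load again in the same experiment. Where loads overlap, fit puncta = genotype + load + genotype × load. Coinciding curves favor a delivery explanation, and distinct curves support altered vulnerability after entry.
6. If loads never overlap, leave vulnerability unresolved. Deliver the polymer another way, or deplete the factors acutely after loading.
7. Test whether the particles send TFEB and TFE3 into the nucleus and induce their targets in normal cells. Negative findings weaken the proposed mechanism.

Equal dosing suffices if measured loads already agree, or if the group only wants the factors' total effect, including entry.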